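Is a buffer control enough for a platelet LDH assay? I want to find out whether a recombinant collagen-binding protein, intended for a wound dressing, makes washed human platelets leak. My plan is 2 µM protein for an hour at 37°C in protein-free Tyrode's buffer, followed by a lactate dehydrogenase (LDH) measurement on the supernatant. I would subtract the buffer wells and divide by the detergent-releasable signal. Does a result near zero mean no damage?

It does only if the buffer wells represent the background leakage in your protein wells. There is a reason to check that. Fresh human red cells have been reported to lyse in PBS alone during a microplate incubation at 37°C, and by implication less with bovine serum albumin (BSA). Your platelets may or may not behave similarly. If your protein prevents some background leakage and causes some of its own, the two could cancel.

On one plate, run your protein, Tyrode's alone, Tyrode's with BSA, time-zero samples and detergent-lysed samples. There is no validated BSA dose for this purpose, so start at your own 2 µM, with identical buffer. Add a function-disrupting mutant or a binding competitor if you have one. Any competitor also belongs in both baselines, in case it changes leakage by itself.

Then work through the outcomes:

1. If every negative control is high, troubleshoot the platelets, buffer and plates before interpreting anything.
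2. If buffer and BSA agree and stay close to time zero, either will do, and your original calculation stands.
3. If they differ but your protein is clearly above both, it causes leakage.
4. If buffer exceeds BSA and your protein matches buffer or lies between them, repeat with triplicates of an unrelated inert protein, or a completely inactive version of yours, at 2 µM.

That last control matters most. The gap alone cannot tell you which zero is right: proteins generally might protect cells, or albumin might mask damage that other proteins leave untouched. In the latter case, subtracting BSA would make a harmless protein look harmful.

If the second protein lowers leakage as far as BSA does, calculate 100 × (sample − protein control)/(full lysis − protein control). If it does not, give results against both baselines. Then call a borderline result damage only if it grows with dose or drops specifically with the mutant or competitor, remembering that a partly active mutant is no zero. For your first plate, add the BSA wells before clearing this protein for the dressing.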